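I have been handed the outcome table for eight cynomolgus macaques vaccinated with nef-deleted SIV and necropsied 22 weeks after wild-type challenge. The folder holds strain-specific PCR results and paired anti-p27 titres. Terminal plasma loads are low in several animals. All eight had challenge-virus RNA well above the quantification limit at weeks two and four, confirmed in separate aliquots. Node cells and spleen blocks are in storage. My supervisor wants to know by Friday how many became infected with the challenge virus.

Data like these arise when challenge virus establishes itself in a vaccinated animal and releases enough RNA into plasma for discriminating primers to detect it. Loads can then fall as the host gains control, so the final bleed may understate what happened earlier.

Do I need the stored material? I would if any animal had shown no challenge viraemia. Months later, negative PCR could mean either that infection never began or that it was contained without my seeing it. I would then look for node T cells recognising Nef peptides absent from the vaccine, stain spleen for wild-type Nef, and give animals with only those traces their own category.

But all eight had confirmed challenge viraemia at two bleeds. I have no negative animal to explain. A positive Nef assay would repeat what I know, and a negative one could not cancel the plasma results. The ordinary PCR reading answers the question, so I will proceed as follows.

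1. I will match the sample identities and dates to the challenge records.

2. I will check that extraction blanks and pre-challenge plasma were negative in the challenge-specific assay, and that vaccine template did not amplify in it.

3. I will plot vaccine and challenge loads separately for each animal, noting the highest measured and terminal values.

4. I will add the tissue DNA and cell-associated RNA results, then compare anti-p27 titres before and after challenge. A boost corroborates infection, although a flat titre would not overturn confirmed viraemia.

5. With those routine checks passed, I will enter all eight as overtly superinfected.

The animals with low terminal loads stay in that category, and I can describe their later control in another column. Whether vaccination reduced their loads is a separate comparison with unvaccinated controls. The cells and blocks can stay in storage.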